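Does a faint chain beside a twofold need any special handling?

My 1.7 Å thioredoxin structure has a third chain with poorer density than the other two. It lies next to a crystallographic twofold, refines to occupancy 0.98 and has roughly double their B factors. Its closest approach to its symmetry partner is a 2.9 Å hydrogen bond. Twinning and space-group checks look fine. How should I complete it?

Finish it normally in your present cell. Building in an artificial supercell helps when a fractionally occupied molecule and its symmetry mate occupy the same space. Yours is fully occupied and simply touches its partner, so there are no superimposed densities to resolve. The high B factors account for its faintness. Fix occupancy at 1, rebuild in Coot with symmetry displayed, and use the better chains as guides. Refine with local NCS restraints, try TLS, and add only well-supported waters. Check rotamers, clashes, R-free and the difference map before depositing.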